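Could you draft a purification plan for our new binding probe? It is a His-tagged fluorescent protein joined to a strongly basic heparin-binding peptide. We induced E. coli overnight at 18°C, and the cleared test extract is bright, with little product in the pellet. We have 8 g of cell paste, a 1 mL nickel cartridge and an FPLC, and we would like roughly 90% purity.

Allow an extra night for treating the crude lysate with sarkosyl. A bright extract shows solubility, but basic peptide fusions frequently miss the resin when loaded directly, perhaps because the tag is inaccessible. Host proteins then dominate the eluate.

On day one, disrupt the paste in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Set aside an untreated sample to purify for comparison. To every 9 mL of the remainder, debris included, add 1 mL of 2% sarkosyl in matching buffer. Rotate slowly at room temperature for 15–18 hours.

On day two, centrifuge (15,000 × g, 45 minutes, 4°C) and pass through 0.45 and 0.22 µm filters. Load, wash with Tris and salt, and elute by a linear gradient ending at 500 mM imidazole and 0.2% sarkosyl in that buffer. Dialyze the detergent away.

The probe should remain folded, but experience is limited to a few scaffolds. Compare unbound target by Western blot, calculate yield as eluted protein times fractional purity, and verify size, brightness and absence of aggregates.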